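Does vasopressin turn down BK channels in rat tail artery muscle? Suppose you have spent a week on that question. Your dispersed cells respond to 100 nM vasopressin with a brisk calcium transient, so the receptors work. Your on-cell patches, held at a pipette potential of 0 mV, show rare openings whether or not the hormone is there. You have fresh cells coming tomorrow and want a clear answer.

Hold calcium high with 1 µM ionomycin in calcium-containing saline before any vasopressin goes in. When channel activity settles, add the hormone, keep the ionophore flowing, and measure the fractional fall from that settled level. Last week, vasopressin's calcium transient could have offset its inhibition of channels that were barely opening anyway. Tomorrow, they will be active, with calcium already elevated. Resist buffering the transient away, since you might also switch off calcium-dependent enzymes carrying the message. We are extrapolating to vasopressin here, so check by imaging that it produces no additional rise.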